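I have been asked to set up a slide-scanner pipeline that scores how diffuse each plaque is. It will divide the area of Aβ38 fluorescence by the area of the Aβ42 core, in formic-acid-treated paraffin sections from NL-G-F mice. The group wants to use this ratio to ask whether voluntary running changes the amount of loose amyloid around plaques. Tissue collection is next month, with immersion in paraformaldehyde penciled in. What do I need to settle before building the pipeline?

In these sections, the extent of Aβ38 staining depends on the fixative. Paraformaldehyde gives a diffuse halo, while Bouin's or Davidson's gives compact plaques. My scanner could measure that halo very reproducibly without telling me whether it existed in life. The Aβ42 channel won't warn me, since it marks plaques either way.

So my first job is to change the collection plan. I'll ask for saline perfusion, then a day's immersion with one hemisphere in 4% paraformaldehyde and the other in Bouin's. I must flag that its picric acid is explosive when dry. Both halves will get the same embedding, formic acid retrieval and Aβ38/Aβ42 double label, with N-terminal Aβ stained as well. I'll lock the exposures and thresholds and compare ratios within each mouse.

I can't treat Bouin's as ground truth, because it might remove or hide real loose Aβ.

If the halves agree across mice, paraformaldehyde stays. Otherwise I'll call the ratio fixative-dependent, compare runners with controls within each fixative, and withhold the label "loose amyloid" until there is independent evidence.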